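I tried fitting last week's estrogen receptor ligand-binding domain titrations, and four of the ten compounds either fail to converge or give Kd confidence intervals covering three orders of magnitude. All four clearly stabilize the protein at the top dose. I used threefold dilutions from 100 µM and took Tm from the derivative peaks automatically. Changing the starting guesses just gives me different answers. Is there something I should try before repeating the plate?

Yes, look at the raw melts and plot Tm against dose for those four. Most likely they only shift at the top two or three concentrations, leaving too little information to fix a Kd. Different starting guesses can't cure that.

- If Tm rises smoothly but late, fit all ten together with a thermodynamic model, sharing the unliganded Tm and unfolding enthalpy. Avoid a saturation curve with a floating plateau, since Tm needn't level off.
- If Tm jumps between doses, the software may be switching between peaks or picking noise. Re-extract it with a restricted window and consistent smoothing, and treat real double peaks separately.
- If the rise occurs near your protein concentration, binding may be too tight to resolve. Include ligand depletion and fix the protein concentration.
- If the top doses have high starting fluorescence or distorted curves, suspect precipitation or dye interference, both common with hydrophobic ER ligands, and exclude those wells.

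Then calculate profile-likelihood intervals on log Kd. If one side stays open, report a limit, or simply the shift at a stated dose.

Repeat only the unresolved compounds, using 1.5- to twofold steps across the responsive range, constant DMSO and compound-only controls. Go above 100 µM only if solubility allows, and otherwise switch to a fluorescence polarization competition assay.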